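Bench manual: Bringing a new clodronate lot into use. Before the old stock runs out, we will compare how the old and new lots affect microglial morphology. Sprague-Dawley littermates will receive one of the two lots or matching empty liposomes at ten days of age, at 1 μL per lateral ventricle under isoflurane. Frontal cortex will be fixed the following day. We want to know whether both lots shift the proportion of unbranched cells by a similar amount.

1. Check that the baseline suits the age. In two-day-old rats injected under cold anesthesia, empty liposomes themselves reduce the amoeboid share of microglia, so they cannot stand in for saline. These pups are ten days old and receive isoflurane. Under those conditions the vehicle has no detectable effect on next-day shape, and no extra arm is needed.

2. Write down the largest acceptable difference between lots in advance, so that the results cannot influence the standard.

3. Spread all three treatments across every litter, which keeps family differences from passing as lot differences.

4. Fix the tissue at 24 hours and stain it in one batch, because timing and staining both affect apparent shape.

5. Score the percentage of unbranched microglia per animal on coded slides, so that expectations do not guide the counts.

6. Subtract the empty liposome mean from each lot's mean to obtain its effect. Treat the lots as equivalent for this readout if the confidence interval for their difference lies within your chosen limit.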